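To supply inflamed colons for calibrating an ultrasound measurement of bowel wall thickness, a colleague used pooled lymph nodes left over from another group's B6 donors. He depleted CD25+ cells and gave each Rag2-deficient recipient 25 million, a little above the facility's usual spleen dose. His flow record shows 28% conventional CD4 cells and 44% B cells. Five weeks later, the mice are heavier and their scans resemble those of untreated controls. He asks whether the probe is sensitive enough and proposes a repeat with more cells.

The usual approach is to borrow a total cell dose and raise it if disease is weak, but that ignores how many cells of each kind the mouse receives. Lymph nodes are richer in CD4 cells than spleen. His dose delivered 7 million conventional CD4 cells and 11 million B cells, making its T cell content comparable to more than 40 million splenocytes.

With spleen, 20 million cells causes colitis, whereas 40 million can prevent it. About 6 million conventional CD4 cells, accompanied by B cells and residual CD25−Foxp3+ cells, can restore regulation, partly through conversion into Tregs. His probe may be correctly reporting normal colons, and more cells would probably not help.

I recommend the following steps.

1. Examine the scanned colons histologically before judging the instrument. Mice can gain weight and have ample Tregs despite severe inflammation.
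2. Stain the next depleted pool for CD4, CD25, Foxp3 and CD19, and multiply each fraction by the viable total. Alongside a large CD4 pool, 10 million B cells and Foxp3 in about 1% of CD4 cells are sufficient for protection.
3. Reduce the dose to about 3 million CD4+CD25− cells. Dividing by 0.28 gives roughly 11 million lymph node cells.
4. If more T cells are needed, deplete B cells or isolate CD4 cells. Removing Foxp3+ cells with a reporter is another option, but animals may then die within four weeks.
5. Pilot the reduced dose beside the established spleen dose, with scans and histology fixed near day 28.
6. Measure Foxp3 among blood CD4 cells on days 14 and 28. As loose guides for the later sample, expect 3–4% with disease and 8–9% with protection.

These figures rest on limited evidence with splenocytes. Lymph nodes, local microbiota and depletion efficiency may give a different threshold, so he should finish the pilot before booking the full imaging series.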